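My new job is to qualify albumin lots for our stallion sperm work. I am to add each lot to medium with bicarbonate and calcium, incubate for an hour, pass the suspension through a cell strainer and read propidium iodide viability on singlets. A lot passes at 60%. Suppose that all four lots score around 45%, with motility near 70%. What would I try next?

Before ordering more, I should think about the two steps that remove things ahead of the count. Sorting by size also sorts by health if healthy cells are the sticky ones. Root microbiologists face something similar: rinsing a seedling strips off thick bacterial clumps, so vigorous colonisers get mediocre counts.

My strainer and gate would be the rinse. Under capacitating conditions, moving sperm bind head to head and dead sperm fall away, so I'd be measuring a fraction enriched for death and rejecting good albumin. Besides, 70% can hardly be swimming if only 45% are intact.

Losing agglutinated live sperm costs this assay about 20–30 points, enough to explain every failure, and would inflate total acrosome reaction too. I'd retest the same lots with 30 minutes of fixable viability dye followed by 2% paraformaldehyde. Only then would I disperse them, using ten minutes of 1% Triton X-100 and then Accumax, washing before each. I'd trust the scores once they were no more than about four points below total motility.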